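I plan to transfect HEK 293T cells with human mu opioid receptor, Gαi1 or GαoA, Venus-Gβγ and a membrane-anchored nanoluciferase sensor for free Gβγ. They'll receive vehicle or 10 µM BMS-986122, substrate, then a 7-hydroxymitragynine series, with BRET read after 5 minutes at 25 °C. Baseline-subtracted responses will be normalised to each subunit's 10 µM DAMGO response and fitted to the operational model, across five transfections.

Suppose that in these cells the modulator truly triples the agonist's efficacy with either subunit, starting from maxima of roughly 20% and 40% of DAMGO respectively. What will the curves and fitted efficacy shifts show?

Let's sit with a receptor. It meets the modulator, waits through substrate addition, then binds agonist and starts freeing Gβγ, which finds the sensor within seconds. Could it have desensitised by the read? Five minutes at 25 °C with a weak partial agonist should allow a near plateau with little receptor loss.

Could the reporter invent a subtype difference? Gαi1 and GαoA may differ in expression and BRET window, but both use the same sensor, and normalising each to DAMGO removes the scale difference. Serious distortion would require responses near the sensor's ceiling, and ours start well below it.

Taking DAMGO without modulator as roughly the system maximum, with a slope of one, our plateau is τ/(1+τ). For Gαi1, 20% gives τ = 0.25, which triples to 0.75. For GαoA, 40% gives 0.67, which triples to 2.

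We therefore expect maxima to rise to roughly 43% and 67% of DAMGO, with leftward shifts of about 1.4-fold and 1.8-fold if affinity is unchanged. The maxima increase unequally, about 2.1-fold and 1.7-fold, but the operational model accounts for that curvature. Both fits should recover about a threefold efficacy shift, or 0.48 log units, with no real subtype difference.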